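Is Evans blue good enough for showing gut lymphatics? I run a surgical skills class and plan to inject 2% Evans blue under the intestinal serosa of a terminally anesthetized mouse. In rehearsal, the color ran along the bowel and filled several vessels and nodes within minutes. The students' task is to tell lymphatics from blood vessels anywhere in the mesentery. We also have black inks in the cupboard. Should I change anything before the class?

Best answer: Keep the Evans blue and run the class as rehearsed.

The spread you saw becomes a problem when someone wants to know which node serves one short piece of intestine. At 2%, Evans blue and Chicago blue travel along the gut, lymphatics and nodes, so a segment appears to drain more widely than it does. For that job you would inject 10 µl of black Chinese calligraphy ink, which stays local and reaches the node within seconds. India ink and graphite would leave a spot with no visible drainage.

Your students, however, only have to recognize lymphatics, and any part of the mesentery will do. Nobody is assigning a segment to a node, so the spread cannot mislead them. It simply gives them more vessels to look at.

Lay out the mesentery first, slide a fine needle in horizontally with the bevel up, and look for a small subserosal pocket to confirm that you have avoided the lumen. Then give the dye a few minutes to fill the vessels.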